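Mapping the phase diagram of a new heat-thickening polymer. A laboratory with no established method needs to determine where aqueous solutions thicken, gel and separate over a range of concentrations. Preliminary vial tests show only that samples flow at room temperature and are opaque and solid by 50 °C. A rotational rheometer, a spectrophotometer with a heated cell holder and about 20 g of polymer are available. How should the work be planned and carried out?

Map coarsely with vials, then refine the boundaries instrumentally. Prepare 5 mL each at 0.5, 1, 2, 5, 10, 15 and 20 wt%, dissolving cold overnight, which uses under 3 g. Heat the sealed vials from 20 to 60 °C in 2 °C steps, holding ten minutes and recording clarity, flow on inversion and expelled liquid.

Measure cloud points at 600 nm and 0.5 °C/min. Run rheometer ramps at the same rate using oil-sealed parallel plates, 1 Hz and about 1% strain, checked for linearity. Ramps can read high or low depending on the setup, so on each instrument try slower rates until the transition stops moving, and use that rate. Take the complex viscosity upturn as thickening and the G′/G″ crossover as approximate gelation. In some polymers G′ rises before gelling or clouding, so confirm the gel point where tan δ becomes independent of frequency in isothermal sweeps.

Hold vials hot overnight to distinguish stable gels from slow separation. Plot all boundaries against concentration, add duplicates where they bend, and check reversibility on cooling.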